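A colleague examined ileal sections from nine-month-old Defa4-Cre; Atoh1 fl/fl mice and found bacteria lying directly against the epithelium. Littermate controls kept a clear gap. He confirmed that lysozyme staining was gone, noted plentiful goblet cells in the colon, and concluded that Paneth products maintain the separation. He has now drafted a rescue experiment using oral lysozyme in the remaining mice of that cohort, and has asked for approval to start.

Review: The rescue should wait until we know which cells it would have to replace. At nine months, this cross is likely to lack ileal goblet and enteroendocrine cells as well as Paneth cells. Missing mucus could explain the bacterial contact, and lysozyme would not restore it. The healthy colon offers no reassurance, because the model stays confined to the small intestine even after it stops being confined to one cell type.

First, set the driver's intended target beside the full set of Atoh1-dependent lineages. Treat every member of that set as potentially lost wherever the driver is active.

Second, state the expectation for this age. The ileum should consist largely of enterocytes. The colon should have colonocytes, goblet cells, enteroendocrine cells and tuft cells, and it normally has no Paneth cells. Score ileal tuft cells independently, as they can form without Atoh1.

Third, and most urgently, recut the existing blocks for MUC2, chromogranin A and DCLK1 alongside lysozyme. Mount the same animal's colon on each slide to show that the first three stains worked. Record counts per crypt-villus unit, and add young mutants, with age-matched controls for both groups, to bracket when the loss spreads. These counts are necessary because the age pattern rests on sparse, qualitative evidence from TNF-overexpressing animals. Its onset is unknown and could differ without inflammation.

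Finally, choose the experiment from the result. If the old mice have broad loss, use them to ask what small intestinal secretory cells do when colonic ones remain. For the Paneth question, repeat the bacterial imaging at 6–10 weeks in animals with verified goblet and enteroendocrine populations. Seek agreement from Cre-activated diphtheria toxin A ablation, where recombined cells die and should not found mutant crypts. A lysozyme rescue becomes worth trying if the gap also closes under those conditions.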